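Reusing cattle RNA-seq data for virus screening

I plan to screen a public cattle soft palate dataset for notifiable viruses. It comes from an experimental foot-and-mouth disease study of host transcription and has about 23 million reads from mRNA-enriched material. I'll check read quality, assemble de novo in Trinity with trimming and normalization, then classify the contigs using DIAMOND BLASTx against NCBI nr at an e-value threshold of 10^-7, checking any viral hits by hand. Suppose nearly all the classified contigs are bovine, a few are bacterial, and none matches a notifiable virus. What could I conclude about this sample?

The obvious reading is that the sample contains no notifiable virus. However, your search sees only what Trinity assembles, and assembly needs overlapping reads.

That matters here because host transcripts dominate the library. As a rough illustration, a virus contributing one read per million would leave about 23 reads. Scattered over the roughly 8 kb foot-and-mouth disease virus genome, these would seldom overlap and could easily yield no reportable contig. Such scarcity is realistic in soft palate, where this virus can persist at low levels. Its RNA is polyadenylated and should survive poly(A) selection, but viral RNAs without tails would be depleted further.

Check whether the sample was infected or a control, and when it was collected. Then map the trimmed, unnormalized reads directly to the challenge strain and other notifiable viruses, inspecting any hits for specificity and spread across the genome.

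For now, you can conclude only that no notifiable virus was detected among the assembled contigs. Low-level infection, including foot-and-mouth disease, remains entirely possible.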